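The antibody MEM154 is meant to tell two variants of an immune receptor apart by binding strongly to only one. It succeeds on donor blood cells. Engineered lines carrying the recognised variant can nevertheless stain so faintly that they are assigned the other, probably because they display much less receptor.

Stripe assays ask whether neurons react to a guidance protein. A coating sufficient to repel one population can leave a second looking indifferent, although it collects on heavier coatings. Each test, established on an easy case, converts a difference of degree into a yes or no.

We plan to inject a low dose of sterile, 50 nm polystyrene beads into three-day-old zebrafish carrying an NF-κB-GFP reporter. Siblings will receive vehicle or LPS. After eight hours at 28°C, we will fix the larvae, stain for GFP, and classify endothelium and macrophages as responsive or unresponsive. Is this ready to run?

The LPS larvae correspond to the donor cells and the readily repelled neurons. They can certify only that a large response is visible. Cells mildly activated by beads could be classed as unresponsive. In reporter mice, carbon nanoparticles can inflame the lung without any GFP staining, although LPS stains strongly, and limited sensitivity is the likely reason. Whether these fish behave similarly needs checking. A heavier dose, useful for the neurons, would leave open what the low dose does.

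The plan therefore needs a different deciding measurement. Locate the response peak by whole-larva qPCR, then sort both cell types from at least four independent pools per treatment, counting each pool once. Measure inflammatory and NF-κB target transcripts, such as il1b, tnfa and nfkbiaa, against the same cells from vehicle larvae. Classify a population as responsive when several rise reproducibly, even if it never stains.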